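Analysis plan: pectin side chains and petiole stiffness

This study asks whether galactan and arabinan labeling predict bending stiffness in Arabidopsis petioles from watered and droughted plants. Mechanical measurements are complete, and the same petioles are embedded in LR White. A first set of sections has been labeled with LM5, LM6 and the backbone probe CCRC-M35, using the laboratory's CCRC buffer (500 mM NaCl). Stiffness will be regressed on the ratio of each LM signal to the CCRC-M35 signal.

The LM intensities will be validated before any model is fitted. At 500 mM NaCl, LM antibodies can bind inconsistently while CCRC antibodies work normally. Dividing by CCRC-M35 therefore cannot cancel the error, which would lower or scatter the ratios and could hide a relationship with stiffness.

**Labeling.** LM slides will be washed, and their secondary diluted, in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl. CCRC-M35 slides will be handled separately at 500 mM.

**Verification.** Because the lower concentration reflects one laboratory's practice and has not been optimized, replicate consecutive sections will first receive each LM antibody at both concentrations under otherwise identical staining and imaging conditions. Both arms will include known positive tissue and primary-omitted controls.

**Decisions.** A gain in specific signal at 100 mM will exclude the existing LM measurements and trigger relabeling of every petiole. Weak positive tissue in both arms will prompt checks of the secondary and primaries.

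**Modeling.** Ratios will use background-subtracted intensities from one reported buffer per antibody, and will be interpreted as relative epitope accessibility.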